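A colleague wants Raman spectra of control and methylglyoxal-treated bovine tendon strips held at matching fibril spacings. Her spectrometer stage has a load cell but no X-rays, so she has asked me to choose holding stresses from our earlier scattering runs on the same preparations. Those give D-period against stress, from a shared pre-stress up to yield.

Matching percentage strains would only match spacings if both groups began alike. Methylglyoxal can shorten the initial period by 1–2 nm, comparable to the whole native stretch before yield, so I'll check those baselines first.

If they differ, I'll plot stress against absolute D, choose periods both groups reach before yielding, and read off each group's holding stress. The local slopes, in MPa/nm, will tell her how tightly to control the load. I'll list strains only for reference, and remind her that equal D doesn't prove equal molecular strain.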